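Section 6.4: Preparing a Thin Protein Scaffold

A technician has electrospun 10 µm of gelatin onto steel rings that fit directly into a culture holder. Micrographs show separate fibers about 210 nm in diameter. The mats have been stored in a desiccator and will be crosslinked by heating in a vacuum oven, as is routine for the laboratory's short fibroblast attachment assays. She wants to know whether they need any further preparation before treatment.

The usual approach is to crosslink the bare mat on its frame, which can fail over aqueous glutaraldehyde because the humid vapor swells and fuses gelatin. That situation calls for spinning onto a thick, dissolvable polyvinylpyrrolidone fiber backing, which appears to absorb the moisture. A vacuum oven, however, removes water, so this cause of fusion is absent. The rings already provide support for mounting. The technician should heat the mats as they are, then make her routine checks of fiber diameter and survival in medium.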